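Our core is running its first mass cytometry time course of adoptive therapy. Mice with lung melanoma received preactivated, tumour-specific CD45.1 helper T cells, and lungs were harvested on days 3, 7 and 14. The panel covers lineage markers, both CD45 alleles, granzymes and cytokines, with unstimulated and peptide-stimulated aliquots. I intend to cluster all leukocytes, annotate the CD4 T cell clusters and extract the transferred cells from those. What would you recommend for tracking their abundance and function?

Clusters form from the proteins that cells display at harvest, and those can differ from what was injected. Within a week in an antigen-bearing tumour, a substantial share of activated helper donors may display no CD4. Being rich in granzymes too, they could land in a cluster labelled double-negative or cytotoxic. Extracting donors from CD4 clusters would then lose cells, understate their killing potential and exaggerate IFN-γ and TNF-α co-production.

Reverse your order. From live, DNA-positive singlets, take every CD45.1 donor, judging background against a tumour-bearing mouse without transfer. Calculate abundance and overall marker frequencies on this set, and only afterwards cluster it or divide it by CD4.

Estimate the CD4-negative share separately for each day from unstimulated aliquots, since stimulation can depress the signal. A share that grows over time would otherwise look like donor contraction. Use your lineage channels to establish that these events are TCRβ-positive and free of CD8, B-cell, NK, myeloid and erythroid markers. This behaviour has not been established across TCRs, so let your own data set its size.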